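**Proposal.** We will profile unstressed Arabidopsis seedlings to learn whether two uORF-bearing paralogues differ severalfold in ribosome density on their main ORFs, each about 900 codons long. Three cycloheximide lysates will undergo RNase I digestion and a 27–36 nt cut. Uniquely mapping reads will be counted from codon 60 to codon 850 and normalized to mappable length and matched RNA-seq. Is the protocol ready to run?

**Review.** Two regions are being compared through one size class, which becomes risky when they differ greatly in the share lying outside it. Here the omitted class is the 21–25 nt footprint associated with a vacant A-site. Its possible enrichment near starts and stops means that short uORFs are probably undercounted against main ORFs. Labs report mixed results, so that comparison would call for checking with a 20–38 nt cut.

Although these genes carry uORFs, neither enters your measurement. You compare two long coding interiors, clear of the early codons and stops, with no stress treatment to induce vacant-site pauses. Losses averaged over nearly 800 codons should be similar and largely cancel, particularly against a severalfold difference. The standard cut suits this question, so run it as written.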